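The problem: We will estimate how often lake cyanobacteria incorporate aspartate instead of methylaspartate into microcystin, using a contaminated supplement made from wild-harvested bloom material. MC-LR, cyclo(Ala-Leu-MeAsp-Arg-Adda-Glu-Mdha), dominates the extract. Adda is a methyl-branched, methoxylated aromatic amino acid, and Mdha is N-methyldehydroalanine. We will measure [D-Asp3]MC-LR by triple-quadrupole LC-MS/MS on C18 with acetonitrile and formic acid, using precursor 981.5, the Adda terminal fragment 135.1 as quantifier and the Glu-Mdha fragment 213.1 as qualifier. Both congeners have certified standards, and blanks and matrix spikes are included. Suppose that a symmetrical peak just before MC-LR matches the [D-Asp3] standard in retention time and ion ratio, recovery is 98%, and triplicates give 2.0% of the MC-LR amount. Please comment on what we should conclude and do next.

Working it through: The match looks convincing, but let's ask what places the missing methyl group at residue three. The precursor says only that the molecule is 14 mass units lighter than MC-LR. Neither fragment contains the aspartate, so its position rests on retention time alone.

Suppose the methyl is missing somewhere else. Loss from Mdha would shift 213 to 199, so substantial contamination by that isomer should disturb the ion ratio. Loss of Adda's methoxy methyl would shift 135 to 121, so that one drops out too. But Adda also has methyl branches along its chain, outside the terminal piece that gives 135. As I understand its biosynthesis, these are added by methyltransferase steps, and occasionally skipping one is plausible. The product would retain 981.5, 135 and 213, probably in a similar ratio, and could well elute just before MC-LR. Glycine replacing alanine would also preserve all three masses.

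Would our controls notice? A coeluting isomer can give a symmetrical peak, spike recovery shows only that added standard is measured properly, and triplicates repeat the same assignment. I know [D-Asp3]MC-LR to be a common natural congener, so I think it probably contributes, and it may well be the whole peak. Still, at 2%, even a rare side product of the dominant toxin could seriously inflate the number. I can't show coelution, but this method can't exclude it.

We can settle that on the same extract with fragments that locate the change. The aspartate-arginine fragment should appear near 272, against 286 with methylaspartate. The fragment containing arginine, Adda and glutamate should stay at 599 for our target and fall to 585 if Adda lacks a methyl.

So I'd treat 2.0% as an upper limit for now, rerun the extract and both standards with those transitions, and quantify on 272. If it agrees, the number stands. I'd report it as the congener ratio in this harvest, because a bloom mixes strains, and a few dedicated aspartate producers could give the same figure as occasional substitution by all of them.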